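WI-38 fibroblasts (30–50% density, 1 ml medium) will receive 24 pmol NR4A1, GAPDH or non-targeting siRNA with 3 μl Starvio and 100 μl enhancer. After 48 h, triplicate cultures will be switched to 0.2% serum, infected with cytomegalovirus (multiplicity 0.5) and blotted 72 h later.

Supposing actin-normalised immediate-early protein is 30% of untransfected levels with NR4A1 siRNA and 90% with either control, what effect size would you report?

I picture what one of these fibroblasts goes through. It takes up complexes carrying roughly 22 nM siRNA while still sparse, grows for two days, then loses most of its serum and meets the virus. Could it simply be too damaged to make viral protein? The cells given non-targeting or GAPDH siRNA have the same reagent, enhancer and RNA load, and they still reach 90% of the untransfected level. General transfection stress therefore costs about 10%, far short of the 70% drop, and using those controls as the denominator accounts for it. Toxicity peculiar to the NR4A1 siRNA remains possible, but simple cell loss would largely be corrected by actin normalisation. The surviving cells would have to be markedly impaired, and nothing here suggests that.

I also wonder whether the cell is still depleted of NR4A1 when I measure it, five days after transfection. It divides only a couple of times before low serum largely stops growth, so the siRNA is not diluted much and silencing should persist. The medium change and infection may briefly induce NR4A1, but the loaded silencing machinery is already waiting for those transcripts. Any recovery would tend to shrink the observed effect, so it would not explain the drop.

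I would report immediate-early protein at about 33% of the non-targeting control (30/90), which is a 67% reduction, or threefold lower, at 72 h after infection. I'd calculate the interval from the replicate values and note that the GAPDH control gives the same answer, with both controls at 90% of untransfected levels. That is the effect of this siRNA on immediate-early protein abundance. Confirming knockdown and reproducing it with a second sequence would support attributing it to NR4A1 itself.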